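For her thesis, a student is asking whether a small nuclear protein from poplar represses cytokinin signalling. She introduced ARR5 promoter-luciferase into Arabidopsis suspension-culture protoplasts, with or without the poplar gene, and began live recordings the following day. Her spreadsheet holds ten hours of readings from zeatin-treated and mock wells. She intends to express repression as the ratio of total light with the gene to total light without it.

The recordings began a day after transfection, with no added B-type regulator, and both choices leave little response to repress.

Write integrated mock light as B and zeatin light as B + S. A protein removing a fraction f of the response gives a ratio of totals of 1 − fS/(B + S). When B dwarfs S, even complete repression gives nearly one.

Waiting overnight raises B and masks induction, presumably through luciferase accumulation. She should repeat the experiment, adding 200 µM luciferin and starting readings at hour six. Even then, S may be under a tenth of B, because endogenous B-type regulators appear limiting. Co-transfecting 1 µg ARR2 plasmid with 3 µg reporter per 200,000 cells should enlarge S roughly tenfold or more.

She should add 1 µM trans-zeatin or mock at hour seven and integrate until hour seventeen. Subtracting mock isolates S, giving f = 1 − S(ARR2 plus candidate)/S(ARR2).

The timing rests on one culture, and weak repression might be missed, so she should compare starts at six to eight hours and titrate the known inhibitor ARR22.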